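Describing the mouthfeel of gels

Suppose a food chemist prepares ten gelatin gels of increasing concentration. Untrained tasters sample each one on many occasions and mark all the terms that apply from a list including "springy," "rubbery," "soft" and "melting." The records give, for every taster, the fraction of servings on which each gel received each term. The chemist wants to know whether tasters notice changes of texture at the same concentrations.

Correlating the fractions directly credits agreement only when tasters use the same terms. A move from "soft" to "springy" fails to match a move from "melting" to "rubbery," even at the same concentration. Removing each term's average leaves those moves in separate columns. Such mismatches conceal much agreement in electrically evoked touch, which is a reason to check for them in gels.

Within each taster, compute the distance between gels a and b as d(a,b) = √Σₖ(x(a,k) − x(b,k))², where x is the fraction and k runs over terms. Ten gels give 45 distinct pairs. Correlate these 45 values between tasters, and also correlate the original fractions. Compare both results with those from shuffled gel labels, across the series and within any clusters, such as weak and firm gels.

When terms agree as well as distances, either will do. When neither exceeds chance, examine each taster's split-half reliability. When distances beat both terms and chance, use them, reporting shared fine structure if the advantage holds within clusters and a shared split if it appears only overall.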